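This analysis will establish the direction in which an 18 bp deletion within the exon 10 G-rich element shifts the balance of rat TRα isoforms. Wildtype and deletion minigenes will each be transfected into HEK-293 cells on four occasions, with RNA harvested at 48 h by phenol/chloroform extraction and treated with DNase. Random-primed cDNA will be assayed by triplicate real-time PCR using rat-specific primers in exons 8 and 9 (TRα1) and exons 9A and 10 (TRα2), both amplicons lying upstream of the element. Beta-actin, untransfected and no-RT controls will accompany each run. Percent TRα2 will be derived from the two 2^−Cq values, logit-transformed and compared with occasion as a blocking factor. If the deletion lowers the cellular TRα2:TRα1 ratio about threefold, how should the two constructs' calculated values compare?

The deletion construct should give a lower calculated percent TRα2 than wildtype, with the TRα2:TRα1 ratio reduced about threefold. Because the logit of the TRα2 fraction is the natural logarithm of that ratio, the expected deletion-minus-wildtype difference is about −1.1. The change in percentage will depend on the starting value: 75% would fall to about 50%, 50% to 25%, and 25% to 10%.

The two transcripts may be reverse transcribed or detected with different efficiencies, so the calculated percentage need not equal the true cellular percentage. To change the direction of the result, however, that bias would have to differ between constructs by about threefold or more. Both amplicons lie upstream of the deletion, so the primers and amplified sequences are identical for the two constructs. Random priming also allows them to be copied without the enzyme having to traverse the G-rich element. Any isoform-specific bias should therefore multiply both ratios by nearly the same factor and cancel in the logit difference. Amplification slightly below perfect doubling would affect only the estimated size. At 90% efficiency in both assays, for example, a true threefold change would read as roughly 3.3-fold.

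Differences in transfection efficiency and RNA input largely cancel because both isoforms are measured in the same sample, and blocking removes shifts shared within an occasion. The untransfected and no-RT controls will check for endogenous signal and residual plasmid. Technical triplicates will be averaged, giving four paired comparisons, and their mean logit difference will be back-transformed to a fold change with its confidence interval.

A consistent fall of about 1.1 logit units will be read as the deletion shifting the balance toward TRα1, indicating that the intact sequence favours TRα2.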